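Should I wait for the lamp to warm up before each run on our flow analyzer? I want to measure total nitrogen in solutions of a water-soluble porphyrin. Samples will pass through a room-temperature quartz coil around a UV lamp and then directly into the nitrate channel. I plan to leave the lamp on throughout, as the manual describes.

Yes, follow the manual. UV can be dispensable when it is only a pretreatment ahead of a heated digestion. Pure vanadyl octaethylporphine, for example, yields nearly all its nitrogen as nitrate in hot 0.05 M persulfate and 0.5 M NaOH without being irradiated. Your samples go from an unheated coil straight to detection, so the light drives the oxidation itself, and nothing downstream could take over. Let the lamp stabilize, and keep it on for all samples, standards and blanks.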